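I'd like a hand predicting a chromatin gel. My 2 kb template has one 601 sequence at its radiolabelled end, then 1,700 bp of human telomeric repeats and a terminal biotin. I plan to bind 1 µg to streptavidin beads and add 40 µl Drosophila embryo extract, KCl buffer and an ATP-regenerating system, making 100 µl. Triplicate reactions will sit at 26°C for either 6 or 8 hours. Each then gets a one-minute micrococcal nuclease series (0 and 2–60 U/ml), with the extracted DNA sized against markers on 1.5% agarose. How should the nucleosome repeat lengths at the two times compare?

An autoradiograph of this gel shows only fragments that retain the labelled end, so each band measures the distance from that end to a nuclease cut. The 601 nucleosome provides an anchor, and the intervals between successive bands report spacing in the telomeric DNA. Without regular spacing, the 601 band would be followed by a smear. Nuclease sequence preference could not imitate a nucleosomal ladder there, because the sequence repeats every 6 bp.

One concern is that the extract and salt conditions might pack nucleosomes tightly on any DNA. This could shift the absolute repeat length by ten or more base pairs, so attributing short spacing to the telomeric sequence would require a non-telomeric template assembled alongside. However, both time points share the same extract, salt and DNA, so this effect cancels in their comparison.

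A difference would require the chromatin to keep changing between 6 and 8 hours, through further histone loading or loss of order as ATP runs down. One extra nucleosome on an array of about twelve would shorten the repeat by roughly 12 bp, which should be visible in the higher bands. However, loading and spacing in these extracts are largely complete within a few hours, making such a late gain unlikely. ATP depletion would more probably blur the bands slightly than alter their average separation.

The repeat lengths at 6 and 8 hours should therefore be indistinguishable, within a gel precision of roughly 5–10 bp. A rough expectation for both is 155–170 bp, with fairly broad bands because telomeric nucleosomes are weakly positioned. The best comparison is the slope of band size against band number in similarly digested lanes, which removes the offset contributed by the 601 end.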